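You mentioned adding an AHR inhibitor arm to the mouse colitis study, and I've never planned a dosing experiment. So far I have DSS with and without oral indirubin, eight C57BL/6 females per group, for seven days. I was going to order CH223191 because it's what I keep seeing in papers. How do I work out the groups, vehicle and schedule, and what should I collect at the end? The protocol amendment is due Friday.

CH223191 is a reasonable choice if it blocks indirubin in your mice. I'd propose 10 mg/kg intraperitoneally once daily, starting the day before DSS and given an hour before indirubin.

- Use four DSS groups (vehicles only, indirubin, CH223191 and both) plus healthy controls. The inhibitor-only group matters because AHR blockade can itself worsen colitis.
- Dissolve it in DMSO and dilute into corn oil to 2 mg/mL and 5% DMSO, giving 100 µL per 20 g mouse. Match vehicles throughout.
- Score weight, stool and bleeding daily, with humane endpoints specified.
- Collect colon length, blinded histology and frozen colon for Cyp1a1, Il22 and Il6, about four hours after the last dose.

Eight per group may miss partial reversal, so request 10 to 12, spread across cages. Include a small pilot checking that CH223191 suppresses indirubin-induced colonic Cyp1a1. It blocks some agonists poorly in cells, even in large excess, though this varies and may not apply in mice. If blockade is weak, continued protection won't rule out AHR, so list Ahr-deficient mice as a fallback.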